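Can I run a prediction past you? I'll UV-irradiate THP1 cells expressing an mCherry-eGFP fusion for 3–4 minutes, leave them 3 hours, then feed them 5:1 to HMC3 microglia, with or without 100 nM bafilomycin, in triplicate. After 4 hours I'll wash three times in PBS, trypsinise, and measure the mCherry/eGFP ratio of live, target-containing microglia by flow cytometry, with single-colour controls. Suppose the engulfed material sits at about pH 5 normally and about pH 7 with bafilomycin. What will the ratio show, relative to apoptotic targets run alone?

Let's put the two fluorophores side by side. With a pKa near 6, eGFP retains roughly 10% of its brightness at pH 5 and 90% at pH 7. Could acid dim our reference too? Yes, but mCherry's pKa is about 4.5 or lower, so we keep roughly three quarters or more at pH 5. To hide acidification, it would have to fall about tenfold as well.

Now we walk through the handling. UV may bleach some protein, and apoptosis may mildly acidify the cytosol, but time-matched targets run alone share both effects. Leakage removes the two fused colours together. PBS and trypsin act outside the microglia, so live cells should keep their phagosomes acidic if we run them promptly, unfixed. Bafilomycin may reduce uptake, but a ratio within target-containing cells largely cancels the amount eaten. It also slows digestion, which reinforces the contrast because mCherry outlasts eGFP in lysosomes.

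What about targets merely stuck to the surface? They would contribute bright, unquenched eGFP and pull the ratio down. Washing, trypsin and a singlet gate should remove most, leaving some low-ratio events without erasing the shifted population.

So, setting apoptotic targets alone to 1, we expect untreated microglia to show a clearly higher mCherry/eGFP ratio, roughly five- to tenfold, with recent uptake or green autofluorescence pulling toward the lower end. With bafilomycin, we expect about 1, perhaps slightly above. The ratio should report the acidification as you intend.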